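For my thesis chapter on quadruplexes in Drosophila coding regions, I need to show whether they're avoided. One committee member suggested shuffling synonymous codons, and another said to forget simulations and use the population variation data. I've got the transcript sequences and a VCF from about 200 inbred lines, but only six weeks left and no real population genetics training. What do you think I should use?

Use the synonymous codon shuffle. It directly tests whether there are fewer motifs than the encoded proteins and codon usage predict, and it fits into six weeks. The VCF addresses current selection, where sparse variants, demography and mutation bias make interpretation much harder.

Take one coding sequence per gene, usually the longest, and shuffle synonymous codons within each gene 1,000 times. This preserves the protein, GC content and codon usage. Scan real and shuffled sequences identically, for example with G4Hunter at window 25 and threshold 1.2, repeating at 1.5. Report observed/expected ratios for each strand, with empirical P values and confidence intervals from bootstrapping genes. Pool genes, since most have too few motifs to test alone.

The main weakness is that shuffling disrupts base preferences across codon boundaries, so add a version that also preserves dinucleotide frequencies. Depletion under both supports avoidance, and a stronger deficit on the sense strand hints at an RNA effect. For claims about DNA, exclude motifs spanning exon junctions.

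Try 100 genes first, confirming that every shuffle translates identically. Allow two weeks for the main analysis, two for controls and two for writing. If a population geneticist can help, compare frequencies of motif-creating synonymous variants with matched synonymous controls. Otherwise, propose that as future work and agree the scope with both members now.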